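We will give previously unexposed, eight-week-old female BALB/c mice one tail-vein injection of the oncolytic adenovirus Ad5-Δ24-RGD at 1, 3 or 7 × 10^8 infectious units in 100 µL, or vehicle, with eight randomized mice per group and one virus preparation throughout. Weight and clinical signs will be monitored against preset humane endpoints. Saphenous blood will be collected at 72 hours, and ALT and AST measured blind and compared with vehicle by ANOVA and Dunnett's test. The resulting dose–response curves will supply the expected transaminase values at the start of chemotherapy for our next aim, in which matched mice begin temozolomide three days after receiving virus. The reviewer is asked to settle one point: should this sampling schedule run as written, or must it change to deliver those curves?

My first hesitation is that a single bleed can miss a transaminase peak, so I need to see what 72 hours represents. After tail-vein injection, much of an Ad5 dose reaches the liver within minutes. Kupffer cells take up a share and can trigger early inflammation, while virus reaching hepatocytes can cause injury over the following days, with T cells contributing later. The maximum could therefore fall on either side of day three. That would matter if I wanted peak toxicity, but these curves are meant to give the values when temozolomide starts, and it starts at 72 hours. Whether the enzymes are rising or falling then, that is the right moment.

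Could the virus behave differently in the next cohort? The mice are matched and previously unexposed, so existing antibody should not divert it. Human adenovirus replicates poorly in mice, and any viral gene expression will have had the same three days to act. Kupffer cell uptake can make the response nonlinear, and the lower doses may resemble vehicle, but that would be a valid result. One preparation keeps the ratio of particles to infectious units constant across doses.

Might animals be lost before the bleed, leaving only the healthier ones? I would not expect that at these doses, and the clinical monitoring would reveal it. At collection, hemolysis or muscle injury from restraint can add AST, but vehicle mice undergo the same procedure, and ALT is the more liver-specific reading alongside it. Earlier bleeds would add handling and blood loss that the chemotherapy mice may not experience.

The samples are then measured blind. Dunnett's test suits the comparisons with vehicle, and the expected values come from the group means and their spread, whether or not each dose reaches significance.

I am confident that the schedule should run as written, with the single collection at 72 hours.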